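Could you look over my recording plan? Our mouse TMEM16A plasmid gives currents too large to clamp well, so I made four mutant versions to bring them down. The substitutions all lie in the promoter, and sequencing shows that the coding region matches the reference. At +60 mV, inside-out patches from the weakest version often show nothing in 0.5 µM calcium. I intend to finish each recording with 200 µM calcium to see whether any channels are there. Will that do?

Your plan is sound. A different activator, such as cadmium, is needed when a damaged binding site leaves functional channels unresponsive to calcium. Promoter changes affect only how much protein is made, so your channels should keep their usual EC50 of about 1 µM.

Record a calcium-free baseline, apply 200 µM calcium, and confirm that the current washes out. Keep recordings short to limit rundown, and compare with untransfected cells. If a fresh, well-perfused patch stays flat, record it as containing no detectable functional channels.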